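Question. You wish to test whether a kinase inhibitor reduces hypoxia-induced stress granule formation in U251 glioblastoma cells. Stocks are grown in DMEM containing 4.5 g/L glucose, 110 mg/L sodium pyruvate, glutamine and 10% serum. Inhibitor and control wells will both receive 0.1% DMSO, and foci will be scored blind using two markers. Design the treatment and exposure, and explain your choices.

Model answer. The solvent cannot account for a difference between groups, since both receive the same amount.

An inhibition experiment does, however, require a control that responds. If the shared background already contains a suppressor, both groups sit near the floor, and even an effective drug has nothing to reduce.

The stock medium contains 1 mM pyruvate, which can prevent glioblastoma cells from forming granules under hypoxia, possibly because it is an antioxidant. Using it for the assay could make the inhibitor appear inactive.

The exposure should therefore be done without pyruvate. About one hour beforehand, rinse all wells, including normoxic controls, and add pyruvate-free high-glucose DMEM with glutamine and 10% serum, together with inhibitor or vehicle. Halve the volume just before flushing the chamber to below 1% oxygen. For an established line, start with two hours, reflush at the midpoint, and fix on opening.

Before testing the drug, compare growth medium, assay medium and assay medium with 1 mM pyruvate, with and without hypoxia. Proceed once the pyruvate-free vehicle wells respond clearly while their normoxic counterparts remain negative.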